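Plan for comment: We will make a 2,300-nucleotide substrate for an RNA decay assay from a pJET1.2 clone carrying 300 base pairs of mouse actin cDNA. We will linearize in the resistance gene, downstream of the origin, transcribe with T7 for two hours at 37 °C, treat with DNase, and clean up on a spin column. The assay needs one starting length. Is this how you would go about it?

I would change the template. When a pJET1.2 derivative is transcribed through its origin under these conditions, expect roughly half of the transcripts to end there. The column will retain both long species, and the shorter could be mistaken for a decay intermediate.

If about 1,000 nucleotides would serve, end the template before the origin's near edge with a complete digest or reverse primer. That is the simplest fix.

If you need 2,300, first compare three templates: your planned cut, another beyond the origin, and one just before it. Transcribe them together and run the DNase-treated products on a denaturing gel. The origin is implicated if the two longer templates share a short band that ends within it, while the early cut gives a slightly smaller run-off instead. Should your template give only full-length RNA, keep it.

Otherwise, try adding about 2,000 base pairs of insert so that you can cut before the origin, or use an origin-free template. Inspect the new RNA, since added DNA may introduce stops. If rebuilding is impossible, replace the column step with gel purification.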